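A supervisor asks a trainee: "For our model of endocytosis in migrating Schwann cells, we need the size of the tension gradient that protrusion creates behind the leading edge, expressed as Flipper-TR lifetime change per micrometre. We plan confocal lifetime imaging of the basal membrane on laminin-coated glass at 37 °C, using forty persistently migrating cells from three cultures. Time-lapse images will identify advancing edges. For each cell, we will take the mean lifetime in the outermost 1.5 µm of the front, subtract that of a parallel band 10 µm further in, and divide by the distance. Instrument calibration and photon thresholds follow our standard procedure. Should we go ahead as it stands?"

Forty cells from three cultures is reasonable for a first estimate, the time-lapse establishes which edges advance, and constant temperature with our usual calibration and photon thresholds should keep the lifetime fits reliable. The harder issue is whether the two bands differ only in the tension that protrusion creates.

Flipper-TR senses lipid packing. Its lifetime tracks tension when the same membrane is stretched or relaxed, as in an osmotic shock, with composition roughly fixed. We would instead be comparing two places. The edge and the region 10 µm behind it differ in adhesion to laminin, cortical attachment and membrane traffic, all of which can alter packing, and some of those differences would exist at an edge that was going nowhere.

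The bands also differ optically. A lamellipodium is around 0.2 µm thick, well below the depth of a confocal section, so the outer band includes both upper and lower membranes. Further in, where the cell is thicker, we may collect mainly basal membrane, along with any labelled endosomes. A lifetime difference between those membranes would appear as a gradient even with perfectly uniform tension. More cells would only make that offset more precise, and because we select only advancing edges, nothing in the design reveals its size.

I would therefore not go ahead as it stands, because there is a substantial risk of giving the model an ordinary edge-to-interior difference as the effect of protrusion. I would extend the recordings to capture the same fronts during pauses, while the lamellipodium remains spread, and make the identical two-band measurement there. The advancing-minus-paused difference, divided by 10 µm, removes much of the shared geometry and adhesion contribution. That is the value I would report, as a protrusion-associated lifetime gradient, since local lipid changes could still contribute. If the gradient is unchanged during pauses, we should not enter it in the model as tension generated by protrusion.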